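A budding assay is meant to measure how coat proteins load cargo into transport vesicles. Its usual buffer is rich in acetate, which fits a pocket that the coat uses to recognise cargo. Acetate therefore possibly lowers capture and disguises the effect of drugs aimed at that pocket.

An uptake assay measures a transporter's activity. Yet TCEP, supplied to prevent oxidation, can shut down a succinate carrier, probably as a poor substrate mimic in overwhelming supply. In each case, quantity may turn an accessory into a participant.

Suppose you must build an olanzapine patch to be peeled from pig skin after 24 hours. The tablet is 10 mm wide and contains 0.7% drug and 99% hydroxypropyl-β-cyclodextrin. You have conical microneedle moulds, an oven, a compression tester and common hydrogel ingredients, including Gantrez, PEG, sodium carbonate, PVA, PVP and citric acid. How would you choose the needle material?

Notice that one accessory makes up nearly the whole reservoir, enough for even slight interactions to matter.

| System | Abundant accessory | What it may disturb |
|---|---|---|
| Budding | Acetate | Cargo capture |
| Uptake | TCEP | Substrate binding |
| Patch | Cyclodextrin | Wet gel strength |

Ranking needles without the tablet could therefore favour ones that break in use. Unlike acetate or TCEP, cyclodextrin cannot simply be dropped, because delivery depends on it.

You need one fact that the table cannot supply. Such tablets can make carbonate-containing Gantrez/PEG leave its tips in skin by 24 hours, even after it passes dry tests. Glucose tablets do not, and PVA/PVP survives the cyclodextrin. The chemistry remains unproven.

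Start with 15% PVA, 10% PVP and 1.5% citric acid by weight in water. Dry it and cure at 130 °C for three hours. Test each candidate in skin for a full day under actual and glucose tablets, inspect under magnification before wiping, and compare permeation only among gels that emerge whole.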